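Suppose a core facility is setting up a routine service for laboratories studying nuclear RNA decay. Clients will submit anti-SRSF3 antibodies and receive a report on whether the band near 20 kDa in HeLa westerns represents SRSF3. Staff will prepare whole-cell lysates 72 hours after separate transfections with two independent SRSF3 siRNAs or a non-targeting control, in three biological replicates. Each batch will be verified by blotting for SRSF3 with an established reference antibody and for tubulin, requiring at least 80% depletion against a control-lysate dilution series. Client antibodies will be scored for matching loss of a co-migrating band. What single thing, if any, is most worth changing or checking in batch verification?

Batch verification has to establish that the knockdown lysates contain much less SRSF3 than the control, so that loss of a client's band can be interpreted. The first concern is that SRSF3 regulates its own expression through an alternatively spliced, decay-sensitive transcript, which can make RNA measurements a poor guide to depletion. Here the protein is measured directly, so any compensation is already included in the result. Nonlinear blot response is likewise covered by the dilution series.

Depleting SRSF3 can also slow proliferation and alter many transcripts, so tubulin might not be perfectly constant at 72 hours. A fall in tubulin would make depletion look weaker, tending to reject a good batch. A rise would flatter it, but tubulin would have to double relative to total protein for a true 60% depletion to pass as 80%. That is implausible for such an abundant, autoregulated protein. Moreover, client antibodies are compared with the reference on the same lysates, so a normalization error affects both alike.

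Redistribution between nucleus and cytoplasm should not mimic loss in whole-cell lysates. Altered phosphorylation could affect mobility or epitope recognition, but is a poor explanation for an established antibody losing most of its signal after two independent siRNAs against its target. The non-targeting control accounts for transfection stress, and a shared off-target effect is unlikely.

There remains the possibility that a client antibody recognizes another protein whose expression depends on SRSF3, since both siRNAs would lower it. That protein would have to migrate with SRSF3 and fall by a matching amount with both siRNAs across three replicates. This is a remote coincidence for an antibody raised against SRSF3, and further verification of the knockdown would not resolve it. The report also concerns only this band in HeLa westerns, so performance in clients' other applications is outside its claim.

None of these leaves a material risk of passing a misleading batch, and verification should go ahead as designed.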